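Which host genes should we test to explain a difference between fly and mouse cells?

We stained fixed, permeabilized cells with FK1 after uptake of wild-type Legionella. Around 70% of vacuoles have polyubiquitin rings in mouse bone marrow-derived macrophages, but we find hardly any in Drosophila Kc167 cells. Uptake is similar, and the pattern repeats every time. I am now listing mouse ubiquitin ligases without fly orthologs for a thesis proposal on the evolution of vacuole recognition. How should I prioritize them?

A ubiquitin ring is visible only if it stands out from the cytosol, and FK1 stains polyubiquitin in both places. Your gene list assumes that fly vacuoles lack the coat, but bright cytosol could produce the same counts. Equal uptake and repeatability cannot distinguish those possibilities, so settle this before ranking ligases.

1. Run wild type and the translocation-defective dotA mutant in intact cells of each host. If they are clearly distinguishable, keep scoring intact cells. That usually succeeds in mouse macrophages and human U937 cells, at about 55–80% positive.
2. Image both hosts with matching settings and no saturation. Calculate contrast as (rim mean − adjacent cytosol mean) / cytosol standard deviation, and ask whether a mouse rim's excess intensity would be noticeable in a fly cell. A secondary-only slide cannot tell you, because this background comes from the primary antibody.
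3. If bright cytosol obscures the wild-type control, gently disrupt both cell types in cold, isotonic buffer without detergent, adding protease inhibitors and N-ethylmaleimide to preserve ubiquitin chains. Follow breakage microscopically. Clear nuclei and whole cells with a slow spin, centrifuge the postnuclear supernatant onto coated coverslips, fix and stain.
4. Locate vacuoles by their bacteria and a membrane marker, and score 100 or more per replicate with a dotA-based cutoff.
5. Verify that isolation leaves the mouse percentage about the same and dotA negative. These handling choices are general practice and need checking in your hands.

If the gap disappears, masking probably caused it, and these counts no longer justify your list. If it survives, examine timing, membrane damage and loss of fragile vacuoles alongside ubiquitination.

Do not assume the outcome. Masking in Kc167 is unconfirmed, and findings in U937 conflict between labs. If your positive control proves to be obscured, write that recruitment could not be reliably assessed in intact fly cells.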